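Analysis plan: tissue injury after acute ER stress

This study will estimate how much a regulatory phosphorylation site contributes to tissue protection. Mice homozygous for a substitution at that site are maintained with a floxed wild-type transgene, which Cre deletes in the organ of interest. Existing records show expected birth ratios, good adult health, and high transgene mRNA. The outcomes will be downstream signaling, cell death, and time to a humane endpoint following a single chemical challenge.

Data of this kind come from animals whose only wild-type protein is supplied by a transgene, while both endogenous alleles keep producing a potentially competing mutant. High transcript levels may add little protein. The supply can be sufficient for development and still prove fatally inadequate during stress, so a contrast between homozygotes with and without Cre may compare two impaired groups.

The primary reference will therefore be Cre-negative heterozygous littermates that carry the transgene. Rescued homozygotes will be analyzed as a distinct, possibly deficient group, and will count as controls only if their signaling, injury, and survival under challenge match that reference.

Total protein in the target organ will be expressed as a fold change, R, over nontransgenic animals. The quantity (R − 1)/R will approximate the homozygotes' wild-type share, assuming constant mutant protein. It will serve only as a warning, because no protective cutoff is known.

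Because supporting evidence is sparse and transgenes differ, a closely monitored pilot will follow heterozygous and homozygous carriers, with and without Cre, over the entire study period. Sampling will precede decline in the most sensitive group.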